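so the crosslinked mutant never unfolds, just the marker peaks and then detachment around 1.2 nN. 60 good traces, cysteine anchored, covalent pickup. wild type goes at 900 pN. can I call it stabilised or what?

Probably, but first rule out unfolding that you can't see. A crosslink can lock away so much chain that the domain unfolds with only a tiny length gain, and a misfolded mutant would also give no peak.

Calculate the contour length increment expected with the crosslink intact, and look for that step throughout the traces, including among the marker peaks. Then compare the total contour length just before detachment with wild type. A folded mutant should match wild type before its domain unfolds, whereas extra length suggests it has already opened. PEG length variation can blur this, so compare distributions. If the crosslink is a disulfide, reducing it and recovering the normal peak is the most convincing control. Otherwise, use an uncrosslinked sample of the mutant and check folding by circular dichroism.

If those checks hold, 60 traces are enough, provided the loading rates match and wild type has nearly always unfolded by 1.2 nN. Count only traces that exceed the wild type range. You can then write, "The mutant remained folded up to tether failure at about 1.2 nN, whereas wild type unfolded at about 900 pN." That is a lower bound on mechanical stability, so don't quote 1.2 nN as an unfolding force.

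To get an actual value, try pulling more slowly or holding near 1 nN, though the tether may still fail first. If your anchors are maleimide, a strong reversible handle such as Fgβ/SdrG may reach higher forces. Repeated pulls probably strengthen those anchors by promoting ring-opening hydrolysis, whereas covalent pickup breaks the tether on its first pull. Alternatively, hydrolyse both anchors in mildly alkaline buffer after coupling, if the protein tolerates it, and check whether detachment forces rise.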